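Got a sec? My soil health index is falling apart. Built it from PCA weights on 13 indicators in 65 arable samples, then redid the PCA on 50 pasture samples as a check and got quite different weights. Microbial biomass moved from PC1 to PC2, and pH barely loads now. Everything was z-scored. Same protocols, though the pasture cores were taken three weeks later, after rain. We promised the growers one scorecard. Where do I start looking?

Start by checking how stable the arable weights are. With 65 samples and 13 indicators, components can swap or mix by chance, especially when their eigenvalues are close. I'd work through these in order:

- Bootstrap the arable PCA 1,000 times and Procrustes-align the retained components, including the pasture ones, to the original. If pasture falls roughly within that spread, you have little evidence of a different structure.
- If they still differ, fit both jointly, since separate PCAs each absorb their own noise and can hide sharing even after alignment. Use common and cluster-specific simultaneous component analysis, z-scoring within land use. If forcing components to have identical loadings costs little explained variance, they are plausibly shared. Reliability with two groups is uncertain, so compare with the cost after shuffling land use labels.
- Compare raw spreads and scatterplots by land use. A narrow pasture pH range would weaken its correlations, which z-scoring can't restore. Pasture may also really differ in how biomass tracks organic matter.
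- Plot biomass against moisture, if recorded, since rewetting can shift biomass, respiration and nitrate. Date and land use are confounded, so separating them means resampling perhaps ten fields of each in the same week.

You can still deliver one scorecard, but I wouldn't take its weights from PCA, which rewards whatever varies most in that dataset. Use it to spot redundant indicators, score the remainder against agronomic benchmarks (an optimum range for pH), and weight the physical, chemical and biological groups equally. Keep one layout with separate arable and pasture benchmarks, and specify a sampling window.

Before rebuilding, score all 115 samples with both sets of weights on one common scale. If fields mostly stay in the same bands, your advice to growers holds.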